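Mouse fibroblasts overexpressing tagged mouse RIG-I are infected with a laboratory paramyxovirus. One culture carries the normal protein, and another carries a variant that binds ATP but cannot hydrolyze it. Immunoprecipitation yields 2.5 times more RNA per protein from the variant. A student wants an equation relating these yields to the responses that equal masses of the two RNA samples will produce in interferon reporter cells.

The usual calculation divides wild-type activity by 2.5 and predicts 40 percent. Its flaw is the unstated assumption that both proteins capture equal amounts of viral RNA.

Let a unit of wild-type protein recover total RNA mass M, of which V is stimulatory. Its activity per mass is proportional to V/M. Let the variant recover total mass YM, containing stimulatory mass fV. Its relative activity per mass is then:

A = [fV/(YM)] / (V/M) = f/Y, so f = A × Y.

Dividing by yield sets f to one. However, host and viral RNA draw on the same limited pool of protein. Hydrolysis normally frees RIG-I from host duplexes, while triphosphate ends hold it on viral RNA. A variant that cannot let go apparently accumulates on abundant host RNA, leaving almost none available for viral ligands. Thus f becomes small, and **the expected signal is near background**. Tight binding to pure triphosphate RNA does not prevent this.

Each term can be measured.

1. Obtain background from infected-cell pulldowns of an unrelated protein and an RNA-binding mutant. Include an ATP-binding mutant corresponding to human K270I, whose RNA should remain stimulatory.
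2. Obtain Y from RNA yields normalized to recovered protein. Look for a raised 28S:18S ratio relative to input, which suggests ribosome trapping.
3. Transfect 250 ng per well of a 24-well plate beside serial dilutions of wild-type RNA. If the background-subtracted variant signal matches w ng of wild type, A = w/250.
4. Compute f = Yw/250. For an undetectable signal, substitute the lowest detectable wild-type dose and report an upper bound.
5. Before attributing a small f to competition, measure viral RNA in inputs and pulldowns to exclude reduced infection, and mix the samples to exclude reporter inhibition.

The mechanism is inferred from overexpressed human RIG-I, so the value of f for mouse protein must be measured.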